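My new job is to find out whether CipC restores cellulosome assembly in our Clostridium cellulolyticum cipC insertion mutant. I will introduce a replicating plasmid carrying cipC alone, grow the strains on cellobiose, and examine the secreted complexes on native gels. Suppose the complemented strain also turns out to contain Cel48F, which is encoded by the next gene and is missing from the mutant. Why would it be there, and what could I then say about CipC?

That really does happen. A polar cipC insertion shuts off downstream expression, and a plasmid carrying only cipC can bring Cel48F back. It is established for that one protein, with one insertion and one plasmid, so I cannot assume that the whole operon restarts.

Nobody has established why. The plasmid might recombine with the chromosome and restart transcription, or CipC might stabilise traces of Cel48F that the mutant still makes. Both ideas are untested. The second could leave the locus and RNA level unchanged, so PCR and transcript measurements cannot replace looking at the protein.

Either way, I would have changed two proteins while intending to change one. The empty-vector strain has neither and cannot separate them. Picking more colonies won't help, as people have found that every clone from independent transformations can behave alike.

Here is my procedure.

1. I will sample the same wild-type, mutant, empty-vector and complemented cultures that go on the native gels, keeping the supernatants.
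2. I will load equally and immunoblot for Cel48F and other relevant downstream proteins, using diluted wild type to confirm that small amounts show up.
3. If assembly recovers and these proteins appear only in the wild type, I will credit CipC.
4. If Cel48F returns, I will call the rescue confounded. The band would neither identify the mechanism nor show that CipC is uninvolved.
5. I will then test an equally polar allele that keeps CipC's assembly function, if I can get one. This has been done in practice, without comparison against other routes. Normal assembly would make downstream loss alone an unlikely explanation and support CipC's role.
6. Failing that, I will try deleting the downstream genes in my mutant and complementing again. Rescue would show that CipC works without them, while failure would leave open that both are needed.

I will put the blot in the first experiment and, if Cel48F appears, hold my claim until I have independent evidence.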